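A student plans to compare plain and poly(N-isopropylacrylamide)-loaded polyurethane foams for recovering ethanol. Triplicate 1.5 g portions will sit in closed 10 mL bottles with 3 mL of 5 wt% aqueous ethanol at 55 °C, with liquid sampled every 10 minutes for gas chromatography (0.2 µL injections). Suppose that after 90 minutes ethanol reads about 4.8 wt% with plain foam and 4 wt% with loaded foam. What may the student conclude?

A fall in concentration means that ethanol has left the liquid preferentially, since soaking up the solution unchanged would leave it at 5 wt%. Each bottle starts with about 150 mg of ethanol. Treating the liquid mass as roughly constant, the plain foam reading corresponds to a loss of about 6 mg and the loaded foam reading to about 30 mg, leaving a difference of about 24 mg to explain.

Could evaporation from warm, repeatedly sampled bottles account for that? At 55 °C, the vapour over 5 wt% ethanol holds roughly 0.1 mg of ethanol per mL, so about 6 mL of headspace contains only around half a milligram. Even replacing the entire headspace at all nine samplings would remove only about 5 mg, and sampling through a septum would lose much less. The injections themselves use a negligible volume. Both sets of bottles also share the same temperature and handling, so these losses largely cancel. They could contribute to the small fall with plain foam, but explaining the gap would require substantial leakage confined to the loaded foam bottles.

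The difference therefore belongs to the foam. It is also chemically reasonable, because 55 °C is well above the transition temperature of poly(N-isopropylacrylamide), about 32 °C, and the collapsed, less hydrated polymer can favour ethanol over water.

Provided the triplicates agree, the student may conclude that the loaded foam preferentially takes up ethanol and does so more effectively than plain foam under these conditions. Its apparent uptake at 90 minutes is roughly 20 mg per gram of foam, against at most about 4 mg per gram for plain foam, an improvement of about 16 mg per gram.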